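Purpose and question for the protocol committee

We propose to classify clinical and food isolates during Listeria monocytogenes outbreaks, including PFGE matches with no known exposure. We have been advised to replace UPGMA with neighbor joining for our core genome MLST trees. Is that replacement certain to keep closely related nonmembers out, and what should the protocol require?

Rationale

It is not certain. Neighbor joining can recover a separation that UPGMA misses, without new data, but it can also fail when given only assembly-free calls. We will adopt it together with whole-genome confirmation.

The change is needed because an unlinked isolate can be closer to outbreak members than some are to each other. Thresholds then accept it, core genome UPGMA can place it within the clade, and minimum spanning trees can blur the distinction even on whole-genome MLST. The error and its remedy are established for an ST5 cluster typed at 1,748 loci in BioNumerics 7.5. Its frequency is unsettled, and we will assume it is possible in any lineage or pipeline.

Procedure

First, we will sequence cases, unrelated PFGE matches, an outgroup of the same sequence type and an initial fifty or so source isolates.

Second, our primary analysis will define the outbreak clade by neighbor joining on assembly-based or summary calls, with missing loci ignored pairwise.

Third, we will build a UPGMA tree from those calls and set each candidate's distances against the within-outbreak range. Conflicting trees or overlapping distances will hold a candidate as unresolved until whole-genome and exposure data arrive. Matching trees with a wide gap indicate that the algorithm is unlikely to matter.

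Fourth, we will map reads to a closed outbreak genome, remove regions with three or more variants within 1,000 bp in any one genome, and infer a bootstrapped maximum likelihood tree. A whole-genome MLST phylogeny is an acceptable substitute.

Fifth, we will tabulate the variants between each candidate and every clade member, examining reads where analyses conflict.

Decision rule

Candidates outside the clade will be referred to the traceback team, since they may share an upstream supplier. We will count a candidate as a member when the whole-genome phylogeny confirms it inside the clade and the epidemiology agrees.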